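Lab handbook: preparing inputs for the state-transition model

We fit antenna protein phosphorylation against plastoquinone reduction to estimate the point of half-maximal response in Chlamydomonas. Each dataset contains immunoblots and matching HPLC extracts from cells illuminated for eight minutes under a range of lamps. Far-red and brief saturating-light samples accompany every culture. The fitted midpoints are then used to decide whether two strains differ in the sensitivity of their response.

Most people first scale the HPLC data between the two controls and set anything higher to 100%. That piles distinct samples onto one point and can shift the fitted midpoint. Minutes of moderate light can reduce about two-thirds of total plastoquinone, although brief saturation reduces only about half, probably because stored plastoquinone gradually exchanges with the active pool.

1. Treat 10–15 million cells per glass-fiber filter for the same eight minutes, then grind under that light in dry-ice-cold ethyl acetate. Duration affects the reading, and shading changes the redox state.
2. Measure F_ox after ten minutes of far-red light above 700 nm at 50 µmol photons m⁻² s⁻¹, checking with 20 µM DCMU. Measure F_red after 30 seconds of white light at 2,000 µmol m⁻² s⁻¹, checking with 5 µM DBMIB added one minute earlier. Calibrate every strain and growth condition, because their pools may differ.
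3. Cross-check these with two-hour dark incubations, aerated and anoxic respectively, which do not depend on the lamps. Avoid qL, which can miss strong reduction.
4. Split each extract and reduce one part with 5 mM NaBH₄ to reveal the total. Untreated plastoquinol signal divided by treated signal gives the reduced fraction, F.
5. Fit and report against F first, listing both references and the spectrum, intensity and duration. This keeps reference differences from silently rescaling the midpoints.
6. Repeat the fit with the uncapped index 100 × (F − F_ox)/(F_red − F_ox). Retain points above 100% even when DBMIB agrees, because that check covers only the rapidly accessible pool. Propagate reference uncertainty, since the denominator is only around 0.3.
7. Follow overshoots with a time course including total plastoquinone per cell, because exchange is unproven and synthesis could contribute.
8. Call the midpoints apparent values. Neither axis directly gives thylakoid redox state, and exchange could affect readings below 100%, so a shifted midpoint alone does not establish altered sensitivity.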